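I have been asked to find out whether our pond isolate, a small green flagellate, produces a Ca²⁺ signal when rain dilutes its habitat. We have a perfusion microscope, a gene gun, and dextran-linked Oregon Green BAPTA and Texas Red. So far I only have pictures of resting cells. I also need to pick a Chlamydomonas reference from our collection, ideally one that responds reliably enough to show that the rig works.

My first instinct is a wall-less reference, because free swelling ought to open more channels. But that could leave me with a silent positive control. Walled Chlamydomonas spike on dilution, roughly half to two-thirds of them, whereas wall-deficient ones tend to stay flat. A reputation for salt sensitivity is no guide, since the order can flip with NaCl. I'll take the walled wild type and leave the isolate's covering intact.

Next, my rain must be nearly pure water, because halving the buffer is unlikely to trigger anything. After loading and two hours of recovery, I'll move motile cells abruptly from buffer with about 300 µM free Ca²⁺ into water with 50 µM CaCl₂, filming at 4 frames per second.

The peaks will be only several percent high. I'll divide each green/red trace by its fitted baseline and accept two or more successive frames above 1.03.

The wall effect is thinly supported and unexplained, so I can't assume it extends to our isolate. I'll also recheck the cutoff against that organism's unstimulated traces.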